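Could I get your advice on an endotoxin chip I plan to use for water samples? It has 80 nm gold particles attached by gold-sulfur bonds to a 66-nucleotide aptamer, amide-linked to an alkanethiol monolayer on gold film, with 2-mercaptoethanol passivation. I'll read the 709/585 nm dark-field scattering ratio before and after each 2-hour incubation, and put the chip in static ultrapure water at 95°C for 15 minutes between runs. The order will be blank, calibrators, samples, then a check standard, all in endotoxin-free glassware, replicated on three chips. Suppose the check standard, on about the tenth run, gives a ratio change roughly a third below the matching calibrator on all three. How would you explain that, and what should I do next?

A matching loss on three chips points to their shared treatment. By run ten, each has spent over two hours at 95°C. The amide links and DNA backbone should largely survive, but gold-sulfur bonds are vulnerable in hot, aerated water. Short mercaptoethanol leaves readily, and both the film monolayer and the aptamer's particle anchor can desorb, letting particles detach or stick unresponsively to the gold. Losing only about 4–5% of the response per cycle would explain your shortfall.

Incomplete resetting could contribute, since this heat unfolds the aptamer but does not reliably destroy endotoxin, which can rebind in a static bath. Endotoxin loss from the standard onto glass is less likely if you prepared and vortexed it like the calibrator.

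I would attribute the drop mainly to cumulative regeneration damage. Your samples probably read low, and the calibration itself is distorted by run order, so don't apply a single correction factor. Check pre-incubation ratios and particle counts for drift, then compare a fresh standard on unused chips, used chips and chips given nine heat cycles without endotoxin. A loss with heat alone confirms damage, while a loss only after endotoxin exposure suggests carryover. Rerun the samples on single-use chips calibrated by batch, unless you can validate a gentler, flowing regeneration with interspersed standards.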